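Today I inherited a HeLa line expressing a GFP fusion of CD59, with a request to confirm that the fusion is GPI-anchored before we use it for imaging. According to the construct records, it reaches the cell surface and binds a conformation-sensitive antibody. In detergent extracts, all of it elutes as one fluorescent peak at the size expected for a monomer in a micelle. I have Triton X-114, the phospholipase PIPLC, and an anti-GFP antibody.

Partitioning data arise because warm Triton X-114 splits into two phases, and an accessible lipid anchor carries its protein into the detergent-rich one. PIPLC removes the lipid, allowing the protein to leave.

That logic can fail with aggregated proteins, which may stay aqueous, probably because their lipid is covered. They call for guanidine treatment before the first separation. My fusion is folded and entirely monomeric, so I will run the standard native assay.

1. I will make 2% Triton X-114 for lysis and 0.1% for washing, both in PBS at pH 7.4.
2. I will extract a 35-mm well in 400 µL of lysis buffer on ice for 30 minutes, then remove debris at 16,000 × g for 2 minutes at 4°C.
3. After saving some input, I will divide the extract between two tubes. Both get 10 minutes at 37°C and an unchilled 10-minute spin at 21,000 × g. I will keep the upper layers for the blot.
4. I will bring each detergent layer to 600 µL with wash buffer and cool it until the cloudiness disappears.
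5. One tube gets 8 U PIPLC and the other gets buffer. Both stand at room temperature for 2.5 hours.
6. I will repeat the warming and spin, add 30 µg BSA to every phase, and precipitate with methanol/chloroform. Then I will boil the pellets in SDS sample buffer and blot equal proportions.

Entry into detergent is insufficient evidence, since transmembrane proteins go there too. I will call the fusion anchored if PIPLC depletes its detergent band. The aqueous gain may look small because delipidated protein can bind PVDF poorly, and slightly slower migration would support cleavage. Finally, I will reprobe for endogenous CD55. If that also fails to move, I will check the enzyme before drawing any conclusion.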